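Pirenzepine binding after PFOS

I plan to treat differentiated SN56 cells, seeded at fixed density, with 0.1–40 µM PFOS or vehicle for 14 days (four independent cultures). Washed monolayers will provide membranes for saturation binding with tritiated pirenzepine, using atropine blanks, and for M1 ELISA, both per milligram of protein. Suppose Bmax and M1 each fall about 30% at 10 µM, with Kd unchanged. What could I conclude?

Saturation binding with atropine blanks gives the density of specific pirenzepine sites (Bmax) and their affinity (Kd), while the ELISA independently measures M1 protein. Both are expressed per milligram of protein from washed monolayers. Could cell death explain the fall? Washing removes detached dead cells, and losing cells removes receptor and total protein together, so having fewer cells per well would not itself lower either value.

You could conclude that 14 days of 10 µM PFOS lowers M1 receptor density by about 30% in the remaining cells, with no detectable change in affinity for pirenzepine. The matching ELISA decline indicates loss of receptor protein, as opposed to masking of binding sites.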